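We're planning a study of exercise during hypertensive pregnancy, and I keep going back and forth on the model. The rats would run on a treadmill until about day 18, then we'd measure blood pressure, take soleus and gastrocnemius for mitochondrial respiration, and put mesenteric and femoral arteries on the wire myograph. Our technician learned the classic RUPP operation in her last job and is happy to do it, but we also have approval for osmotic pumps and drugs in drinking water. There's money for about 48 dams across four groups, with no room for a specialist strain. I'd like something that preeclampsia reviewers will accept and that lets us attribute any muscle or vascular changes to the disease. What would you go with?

I'd use sFlt-1 infusion by osmotic pump. Classic RUPP clips the lower aorta, and the usual 0.20 to 0.23 mm gap nearly occludes it at placement. Flow to the hindlimbs probably recovers partly over the following days, but your soleus, gastrocnemius, femoral arteries and running ability would all be affected by the clip itself. L-NAME is cheaper, but directly blocks the nitric oxide signaling that you'd be studying in vessels and trained muscle.

Run vehicle and sFlt-1 groups, each sedentary or exercised, with a commonly used dose of 3.7 µg/kg/day intraperitoneally from day 13 to 19. Price the protein first and confirm that your approval covers it. Pilot it in about eight dams including controls, since activity varies between lots, leaving ten per group. Reviewers know the model, though it represents the maternal angiogenic imbalance without the placental ischemia that causes it.

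Familiarize the rats with the treadmill before mating, and give all groups a day or two off after implantation. Measure conscious pressure and collect tissue on day 19, about 24 hours after the last run, to limit acute exercise effects. Include plasma sFlt-1, urinary albumin and fetal weights.

If the protein is unaffordable, or you want to test whether exercise protects the placenta, use selective RUPP, which puts 0.10 mm clips on both uterine and both ovarian arteries and spares the aorta. Your technician's skills should transfer, but pilot that too. Blood pressure should rise similarly, but fetal loss remains high, and neither proteinuria nor fetal growth restriction is assured.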